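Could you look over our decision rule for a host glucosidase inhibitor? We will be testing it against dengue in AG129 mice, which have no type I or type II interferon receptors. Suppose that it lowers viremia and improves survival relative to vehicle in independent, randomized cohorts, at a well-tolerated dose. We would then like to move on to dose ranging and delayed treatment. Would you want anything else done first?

The benefit you describe would be seen in the AG129 animals themselves, and that settles whether this strain can respond to your compound.

Host-directed drugs need a second look when they fail in such mice. Trifluoperazine, for instance, gives them no survival advantage against dengue and is inactive in their macrophages, although it inhibits the virus in wild-type macrophages. Comparing cells from the two strains guards against throwing a candidate away on that kind of negative. You would have no negative to explain, and no macrophage result would undo reproducible protection of the whole animal.

I would therefore keep to the ordinary plan. Choose several doses around the effective one, include concurrent vehicle controls, and randomize the mice. Measure drug exposure alongside viremia and survival, with clinical scoring done blind. Then take the best tolerated effective dose and start it progressively later after infection to find the treatment window.

If the cohorts agree as you suppose, go straight to dose ranging without a macrophage comparison.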